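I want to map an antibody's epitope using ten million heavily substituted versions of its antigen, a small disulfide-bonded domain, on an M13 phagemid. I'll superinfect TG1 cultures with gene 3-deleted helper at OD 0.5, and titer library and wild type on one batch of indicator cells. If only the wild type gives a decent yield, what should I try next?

Many would blame the indicator cells, but a good wild-type count on the same batch would clear them.

What stands out is that you're making assorted infectious particles inside cells equipped to catch them. Any that carry something damaging could then reach healthy producers, and a bigger culture would simply reproduce the problem.

Your substituted antigens may include such cargo, with TG1's pili providing entry. This is only a proposed explanation for why superinfected libraries can come out logs below wild type. Still, with so few particles, variants might be absent from your antibody-bound pool by chance, and you could mistake their substitutions for lost contacts.

Try F-negative producers next. Since helper phage can't infect them, establish the helper genome in DH5alpha by transformation. Extract your library plasmids from helper-free TG1 and electroporate them into that strain, collecting at least 30 million transformants. Grow overnight in a non-baffled flask at 32°C, selecting for both plasmids. Sequence the pool before and after packaging to see which variants are present, and reserve TG1 for cloning, titering and recovering bound phage.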